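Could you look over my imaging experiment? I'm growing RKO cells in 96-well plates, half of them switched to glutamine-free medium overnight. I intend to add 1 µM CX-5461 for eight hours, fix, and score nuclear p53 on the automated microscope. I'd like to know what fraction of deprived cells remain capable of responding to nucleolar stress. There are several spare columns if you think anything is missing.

Spend those columns on vehicle, 1, 3 and 10 µM under both feeding conditions, with sister wells for RNA. After glutamine withdrawal, your planned dose may leave pre-rRNA undepleted, so dim nuclei wouldn't identify cells incapable of responding. Nor would they imply failed translation, since uL5/uL18 synthesis carries on.

Assay the sister wells by RT-qPCR for the pre-rRNA 5′ external transcribed spacer, against matching vehicle. Score your fraction at the lowest concentration where pre-rRNA drops and p53 climbs. Expect to need around 10 µM, though the evidence is narrow, so let your titration decide.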